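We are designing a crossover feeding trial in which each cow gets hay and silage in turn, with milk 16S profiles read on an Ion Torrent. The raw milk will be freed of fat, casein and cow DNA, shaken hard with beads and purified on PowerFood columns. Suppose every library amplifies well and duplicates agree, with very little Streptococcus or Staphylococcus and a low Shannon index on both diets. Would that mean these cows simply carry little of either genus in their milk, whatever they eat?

The usual approach is to trust good amplification and matching duplicates, but an extraction can skew every tube alike and pass both tests. Neither a crossover nor your choice of sequencer undoes that. In depleted raw milk, beads alone give smaller shares of those two genera and a lower Shannon index than digestion, heat and shorter beating together, at similar amplicon yield. Your result could therefore partly reflect the prep.

Start instead with lysozyme and mutanolysin in Solution MBL (30 minutes, 37 °C), followed by proteinase K (30 minutes, 55 °C), heat (10 minutes, 70 °C), beads (four 30-second runs, 6.5 m/s) and the column.

Experience differs between labs, so make triplicate extracts with and without enzymes, otherwise treated identically. Use your milk and a whole-cell mock holding both genera, Corynebacterium and Gram-negatives. Test digested mock at 4 m/s for 10 seconds too, since harder isn't always more faithful.

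Pick the version nearest the mock's known composition and use it for both feeding periods.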